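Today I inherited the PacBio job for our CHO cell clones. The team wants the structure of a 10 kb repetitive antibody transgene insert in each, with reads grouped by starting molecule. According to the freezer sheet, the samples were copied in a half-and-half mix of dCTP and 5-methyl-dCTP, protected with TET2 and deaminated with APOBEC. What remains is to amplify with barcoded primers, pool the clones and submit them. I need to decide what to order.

My first thought was our usual master mix, since the marking is finished. But these are long, enzymatically converted templates, and unmodified nucleotides may leave me with no 10 kb band. I need more 5-methyl-dCTP, because having it in the barcoding PCR can turn that failure into a good yield. It goes in opposite G, so grouping by pattern will still work. It might stabilize the AT-rich duplex, but that is speculation, and I cannot assume that extending cooler would do the same.

I'll order separate nucleotides and a long-range enzyme that handles uracil and methylated dCTP. Each tube gets 200 µM each of dATP, dGTP and dTTP, with the C pool split into 100 µM methylated and 100 µM plain. I'll allow 10–15 minutes at 65–68 °C for extension.

That split is only a starting guess, and the effect may differ with my polymerase. One clone goes first, with and without the analogue, sampled from 15 to 30 cycles. I'll also ask the facility to check whether the artificial methylation affects read quality before we submit everything.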